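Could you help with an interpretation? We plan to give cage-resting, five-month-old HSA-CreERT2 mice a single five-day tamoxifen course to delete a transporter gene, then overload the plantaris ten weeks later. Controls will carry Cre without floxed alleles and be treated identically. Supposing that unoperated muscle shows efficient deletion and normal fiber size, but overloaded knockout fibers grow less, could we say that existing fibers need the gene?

You are defining a cell type by one marker in a tissue that will change state, which can bring other cells under the same label. A surface profile that means conventional T cell in blood, for example, can select regulatory-like cells in breast tumors.

The muscle version is that tamoxifen during overload appears to make HSA-CreERT2 delete in differentiating satellite cell progeny, probably before fusion, so their defects pass for fiber defects. Labs disagree on this, and anyone dosing near or after surgery should check those cells for recombination.

However, that requires drug and activated progenitors to be present together. Your course falls while satellite cells are quiescent, when the driver is fiber-specific, and the drug will be long gone ten weeks later. Go ahead as planned. Reduced growth in cross-sectional area would support a requirement in existing fibers.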